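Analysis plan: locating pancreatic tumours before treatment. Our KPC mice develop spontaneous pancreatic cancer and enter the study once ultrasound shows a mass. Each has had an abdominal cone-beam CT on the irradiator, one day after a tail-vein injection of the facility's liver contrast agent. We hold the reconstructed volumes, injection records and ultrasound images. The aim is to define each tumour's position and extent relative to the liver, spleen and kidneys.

Brightness in these scans reflects where iodine has collected over a whole day. The agent, Fenestra LC, targets the liver but also accumulates slowly in KPC tumours, despite their dense stroma and poor perfusion. At 24 hours the tumour is patchy, ranging from kidney level to roughly liver level. Searching for an unenhanced mass would therefore assign its brightest parts to neighbouring organs.

We will analyse each scan as follows.

1. We will take liver and spleen as positive references and kidney as the low-uptake reference.
2. We will trace liver and spleen by shape and position, then seek a separate, unevenly enhanced mass.
3. We will contour that whole mass by hand, including dim regions that a threshold would discard.
4. We will check its location against ultrasound.

The evidence for this uptake is qualitative and limited, and it provides no Hounsfield cutoff. We will confirm it in a few animals by scanning the excised tumour beside liver, spleen and kidney. Boundaries with diseased pancreas will be marked uncertain, since enhancement may not distinguish it from cancer.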